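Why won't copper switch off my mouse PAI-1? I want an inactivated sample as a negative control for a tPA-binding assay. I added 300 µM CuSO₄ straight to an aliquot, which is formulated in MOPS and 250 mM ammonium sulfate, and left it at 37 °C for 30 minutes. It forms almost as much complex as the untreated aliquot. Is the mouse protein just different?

Suspect the formulation before the species. Ammonium sulfate stabilises PAI-1 and blunts copper's effect: the half-hour midpoint is near 150 µM at 100 mM salt, but tops 1000 µM at 250 mM. Those rough figures may not transfer to your mouse preparation, so check directly.

Leave the stock chilled as supplied. Exchange a portion into 100 mM ammonium sulfate right before treatment, then titrate up to 1000 µM copper in both buffers at matched pH and protein concentration. Compare each with its own warmed, copper-free control, and verify sufficient activity loss before using the sample.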